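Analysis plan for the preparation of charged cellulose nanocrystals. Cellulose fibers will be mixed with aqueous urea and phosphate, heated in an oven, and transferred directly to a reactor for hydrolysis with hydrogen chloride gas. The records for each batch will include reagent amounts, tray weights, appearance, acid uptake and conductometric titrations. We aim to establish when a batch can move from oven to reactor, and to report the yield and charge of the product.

Most people would first try releasing each batch once it is dry and white. We will not use that rule, because one night of heating probably leaves over half the urea. Undercured material turns black almost immediately in HCl gas at room temperature, and washing cannot recover it. Release will depend on the mass curve.

1. We will combine anhydroglucose units, phosphoric acid, monosodium phosphate and urea at a molar ratio of 1:0.5:0.5:4.7. We will record the urea mass, U, and total dry solids, S, excluding hydration water.

2. We will allow about 72 hours in a ventilated oven at 105 °C, periodically plotting net mass divided by S. After water evaporates, we expect a linear decline until around 36 hours, followed by loss of labile products until around 55 hours.

3. A batch will pass only when its curve has left the linear stage and nearly flattened slightly above 1 − U/S, roughly one half. The expected times come from one formulation, so the curve takes precedence. Heating will then stop, since further ammonia loss acidifies and browns the solid. Light surface browning is acceptable.

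4. We will blend the solid, let it absorb about 6% moisture and expose a small portion to HCl. This check matters because the blackening mechanism and tolerable residue level are unknown. If it blackens, the rest will cure longer.

5. Hydrolysis will run for four hours at about 1.1 bar. Expected retention is 0.17–0.30 g HCl per gram of cellulose, since phosphate consumes acid.

6. We will flush, suspend and neutralize to pH 6.5, displace ammonium with 1 M HCl for titration, wash below 50 µS/cm and microfluidize.

7. We will report dry yield relative to starting cellulose, and check titrated charge against elemental phosphorus because high charge blurs the endpoints.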